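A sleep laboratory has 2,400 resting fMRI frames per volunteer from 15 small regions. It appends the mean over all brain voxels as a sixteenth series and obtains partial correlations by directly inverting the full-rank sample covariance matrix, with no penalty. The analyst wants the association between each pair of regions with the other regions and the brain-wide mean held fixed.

Each recording mixes a shared fluctuation g with regional activity, so write the vector of regions as x = a + b·g + e.

Under graphical lasso, appending g leaves motion dependence unchanged, notably at about 5–25% density, and g should be regressed out beforehand. Here the inverse is unpenalized, so the two routes can be compared exactly.

Partition the sample covariance into the regional block A, the region-to-global covariances c, and the global variance v. Least squares gives b = c/v, so the residual covariance is

Cov(e) = A − ccᵀ/v.

Block inversion of the full matrix gives its regional precision block as

P = (A − ccᵀ/v)⁻¹.

This is exactly the inverse of the residual covariance. Appending g and regressing it out therefore produce identical regional partial correlations. The inverse exists because the matrix has full rank, with g drawing on voxels beyond the 15 regions.

The analyst should proceed as planned, keeping the sixteenth series and reporting −Pᵢⱼ/√(PᵢᵢPⱼⱼ) for each pair of regions.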